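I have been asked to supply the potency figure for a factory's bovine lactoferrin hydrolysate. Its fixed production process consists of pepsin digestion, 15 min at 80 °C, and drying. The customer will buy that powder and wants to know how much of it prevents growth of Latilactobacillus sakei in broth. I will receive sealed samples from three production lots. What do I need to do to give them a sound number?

The 80 °C step catches my eye. Pepsin digests of bovine lactoferrin are some twenty times less potent against at least one L. sakei strain when stopped with heat than when stopped by raising the pH. If I were exploring what a digest could achieve, I would gradually add 1 M NaOH to pH 8.0 instead, to avoid dismissing an active preparation.

But this process is fixed, and the customer is buying its output. Any potency forgone through the heat stop is a real property of the product. A pH-stopped version from my bench could overstate the powder's strength and lead the customer to use too little. The ordinary assay on the supplied material answers the question.

My steps are these.

1. I will record each lot's identity and weigh its powder, expressing concentrations as mass of product as sold.
2. I will reconstitute it according to the supplier's directions and keep it whole, since fractionating it would change what I am measuring.
3. I will prepare twofold dilutions in a suitable broth, checking that the powder does not shift the assay pH. The range will be wide enough to capture a weak product.
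4. I will add a standardised inoculum of the customer's strain and incubate every plate under the same conditions.
5. I will include untreated cells to confirm growth, sterile broth to reveal contamination, and uninoculated product dilutions to reveal cloudiness from the powder.
6. I will read the lowest concentration that prevents visible growth, repeating each lot on three days. If nothing inhibits, I will report the value as greater than the highest concentration tested.
7. I will give the median and range for each lot, together with the strain, medium and manufacturing process.

I will test the heat-stopped powder exactly as delivered and put that figure in the report.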